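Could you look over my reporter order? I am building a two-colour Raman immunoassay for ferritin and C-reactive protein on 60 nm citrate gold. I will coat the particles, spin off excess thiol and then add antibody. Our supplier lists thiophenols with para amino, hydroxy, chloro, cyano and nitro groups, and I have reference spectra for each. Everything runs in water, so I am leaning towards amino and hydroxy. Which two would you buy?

Most people would start with the water-friendly groups and look for separate peaks, but your two favourites are the likeliest to precipitate the gold. These particles repel each other by charge, some of which is lost when thiol replaces citrate. Electron-withdrawing substituents preserve it best, regardless of hydrophilicity.

Sort your options by Hammett σp: nitro is 0.78, cyano 0.66, chloro 0.23, hydroxy −0.37 and amino −0.66. Buy the top two. Their bands, near 1336 and 2225 cm⁻¹ respectively, are easy to separate.

For each fresh batch, buffer 1 mL of colloid (2.6 × 10¹⁰ particles) to 2 mM borate, pH 8.5. Add 2 µL of 2 mM reporter in acetonitrile, vortex, and rotate for five minutes at room temperature. Spin for ten minutes at about 5,500 rpm, adjusted for your rotor, and resuspend in 1 mL of 2 mM borate.

The ranking is only a guide, so carry an uncoated tube alongside. Add antibody once you have seen that the resuspended tags are red and match that tube's absorbance near 539 nm.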